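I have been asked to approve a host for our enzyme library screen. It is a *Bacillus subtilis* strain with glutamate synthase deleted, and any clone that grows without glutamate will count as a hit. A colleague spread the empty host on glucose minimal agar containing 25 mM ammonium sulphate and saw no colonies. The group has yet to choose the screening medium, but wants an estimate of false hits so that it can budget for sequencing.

My estimate depends on whether the host can rescue itself, and those plates answer that for one ammonium level only. Losing the repressor AnsR lets aspartase run backwards and feed aspartate transaminase. That route is inefficient and needs several times the usual ammonium. If we enrich the screening medium to help weak library enzymes, a background I had budgeted as zero could fill our hit list.

So I will first pour four glucose agars: the present recipe, one with 134 mM ammonium sulphate, one with 74 mM urea added, and one with both changes. Each plate gets about 10⁷ washed empty-vector cells and at least eight days at 37°C. I will count late colonies too, and sequence some of each age, checking ansR and looking at read depth for amplifications.

The budget should use colonies per cell plated on the medium we actually choose. If that background is troublesome, I will delete aspartase and repeat the plating to see whether it disappears. My approval will name the concentrations it covers.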